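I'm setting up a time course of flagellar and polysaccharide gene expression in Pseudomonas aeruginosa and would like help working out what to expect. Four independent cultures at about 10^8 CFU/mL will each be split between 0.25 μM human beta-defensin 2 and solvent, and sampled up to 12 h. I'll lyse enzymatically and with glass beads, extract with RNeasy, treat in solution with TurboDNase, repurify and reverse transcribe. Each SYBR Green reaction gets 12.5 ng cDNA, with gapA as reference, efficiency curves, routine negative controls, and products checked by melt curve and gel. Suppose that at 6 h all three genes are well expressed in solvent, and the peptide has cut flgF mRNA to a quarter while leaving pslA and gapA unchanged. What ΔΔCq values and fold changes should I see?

Consider what a treated cell goes through. It meets a low dose of a cationic peptide, some of which binds to its many neighbours, and then grows into an increasingly crowded, oxygen-poor culture. Its solvent-treated sister follows much the same course, so the comparison should be between matched samples at 6 h. The peptide's effect could fade later, but your supposition fixes the cell's state at the time that matters.

The next few minutes could change that state. In a pellet or enzymatic lysis buffer, the cell is short of oxygen and its envelope is under attack, while many of its mRNAs last only minutes. To erase a fourfold difference, however, handling would have to affect flgF relative to gapA very differently in the two arms. With prompt, matched processing, shared losses largely cancel. Sampling straight into an RNA stabiliser is a simple way to preserve the 6 h state.

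Once the cell breaks, its chromosome accompanies the RNA, and any surviving DNA would give the same melt peak and gel band as cDNA. This would pull the flgF ratio towards one. DNA contributing a tenth as much signal as the solvent flgF cDNA would shift 0.25 to about 0.32, whereas 1% would give about 0.26. With well-expressed genes, column extraction, in-solution TurboDNase and repurification, the smaller figure or less is likely. No-RT wells among your negative controls will confirm this if they trail the treated samples by at least five cycles.

Taking ΔΔCq as peptide minus solvent, you should see about +2 for flgF, giving a fold change of 0.25, and about 0 for pslA, giving a fold change of 1. The gapA Cq should stay essentially unchanged. These values assume doubling each cycle. At 90% efficiency, the flgF shift would be about 2.2 cycles, which still gives 0.25 after efficiency correction.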